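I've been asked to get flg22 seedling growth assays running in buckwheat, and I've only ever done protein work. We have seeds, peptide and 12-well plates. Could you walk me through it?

You germinate clean seeds, grow them for a week with or without flg22, and weigh them. Treat the first run as a pilot, since these settings are adapted from Arabidopsis.

1. Prepare half-strength Murashige and Skoog (MS) medium with 0.5 g/L MES, one batch without sucrose and one with 1%. Adjust to pH 5.7 with KOH, and autoclave. Sucrose is routine for Arabidopsis but may mask growth inhibition in another species, so test both in buckwheat.

2. Dissolve flg22 in sterile water to 1 mM and freeze single-use aliquots in low-binding tubes.

3. Start with three times the seeds you need. Soak for an hour and peel off the hulls, which harbour microbes. In a sterile hood, give them one minute in 70% ethanol, 15 minutes in 1% sodium hypochlorite with a drop of Tween 20, and five sterile water rinses.

4. Germinate on damp sterile filter paper in the dark at 22 to 24 °C for about two days.

5. Choose seedlings with similar roots, around 5 to 10 mm, and gently place one per well in 2 mL of medium, keeping the shoot above the liquid. Weigh ten spares for a starting weight.

6. Use 0, 0.1 and 1 µM flg22 in both media, with 12 seedlings each and every treatment on every plate. If available, include five-day-old Arabidopsis Col-0 in the sucrose medium as a positive control. It checks the peptide, but cannot tell you which medium suits buckwheat.

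7. Seal with micropore tape and grow at 22 °C with 16 hours of light. Replace all media every two days, with fresh peptide where appropriate, and discard cloudy wells. Buckwheat gets tall quickly, so when shoots reach the lid, move the open plates into a sterile clear box.

8. After seven days, photograph beside a ruler, blot consistently, and weigh roots and shoots separately, as roots may respond more clearly. Express results as a percentage of mock in the same medium, and aim for three independent runs. Keep the medium that gives healthy mocks and reproducible inhibition.

If nothing happens in either medium, first check that the mocks gained severalfold in weight, because cramped controls hide inhibition. If they didn't, move to tubes with 5 to 10 mL. If they did, test perception with a phospho-p44/42 MAPK western after 15 minutes of flg22 treatment.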